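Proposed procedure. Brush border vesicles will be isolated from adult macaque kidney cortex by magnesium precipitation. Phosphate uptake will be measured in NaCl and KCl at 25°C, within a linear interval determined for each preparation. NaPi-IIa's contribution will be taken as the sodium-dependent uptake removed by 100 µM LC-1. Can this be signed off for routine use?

Reviewer's comments. Most readers would ask whether the sodium gradient runs down, but measuring within the linear interval covers that.

Less secure is equating sensitivity to a drug with the work of one protein. A drug's effect includes everything it acts on. Ranolazine blocks a current that lengthens the electrical beat of mouse heart cells, yet makes the beat longer still, probably through other currents.

LC-1 blocks NaPi-IIb and NaPi-IIc along with NaPi-IIa. Since all three import phosphate, the error here would be upward. It amounts to roughly 20–40 percentage points in human vesicles and almost nothing in mice. For macaques it is a suspicion, which these additions should settle.

1. Obtain the selective NaPi-IIa inhibitor BAY-767, and test both drugs against the three macaque SLC34 transporters expressed individually.
2. Titrate both in vesicles from 1 nM to 100 µM.
3. Run vehicle, BAY-767 and LC-1 side by side in both salts, in triplicate with 1% DMSO.
4. Credit NaPi-IIa only with the sodium-dependent uptake that BAY-767 removes. Assign LC-1's extra inhibition to NaPi-IIb/c, and the remainder to non-SLC34 transport.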